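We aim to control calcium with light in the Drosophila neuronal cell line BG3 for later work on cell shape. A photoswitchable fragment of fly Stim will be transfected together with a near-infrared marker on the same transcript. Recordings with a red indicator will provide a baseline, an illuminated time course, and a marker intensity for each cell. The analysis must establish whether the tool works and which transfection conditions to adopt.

The primary analysis will relate response size to expression, with no exclusion of faint or unresponsive cells. A pooled mean or a bright-cell threshold could mislead, because STIM-based actuators that borrow endogenous Orai can perform worse when abundant. This occurs in a mammalian β-cell line despite almost uniform success in HEK293T. Whether it occurs in BG3 is unknown.

We will compare the actuator alone with a construct that also encodes Drosophila Orai on that transcript. Human Orai1 is unsuitable because the partners must come from one species.

The endpoint will be (F − F0)/F0, where F0 precedes stimulation. F will initially be read at 15 seconds, with the final time fixed from pilot traces. For each construct, we will inspect endpoint and F0 against marker intensity and apply two-sided Spearman tests.

A negative trend with the actuator alone will favor the paired construct, provided that it restores bright-cell responses. We expect its responses to vary little with expression. DNA will be kept modest because the fly pair's dark activity grows with dose.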